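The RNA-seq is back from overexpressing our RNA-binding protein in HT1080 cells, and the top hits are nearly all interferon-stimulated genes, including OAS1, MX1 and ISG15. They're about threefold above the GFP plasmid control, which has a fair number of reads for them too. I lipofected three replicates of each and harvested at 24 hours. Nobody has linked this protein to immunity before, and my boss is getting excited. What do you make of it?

I'd suspect a transfection artefact first. Plasmid lipofection can induce these genes, and the reads in your GFP control suggest it may already be responding. A threefold difference could easily come from the plasmids, and replicates using the same preps would all share it.

In order of likelihood, I'd consider these causes:

1. The preps differ in effective DNA dose or contaminants. Make two fresh endotoxin-free preps of each, in the same backbone, and titrate them down to a tenth of your dose, with lipid unchanged and no filler DNA. Less plasmid may provoke less interferon without costing positive cells, but check expression. Compare doses by IFNB1 or IFNL1, since downstream genes can stay induced.
2. The construct produces immunostimulatory RNA, such as double-stranded RNA from cryptic transcription. An early-stop version controls for this much better than GFP.
3. The protein really does induce the response, either through its normal function or through overload. An RNA-binding mutant and lower expression would help distinguish these.

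The quickest test is qPCR for IFNB1, MX1 and ISG15 at 8 and 24 hours, comparing untreated, reagent-only, GFP, early-stop and wild-type samples. If fresh preps erase the difference, or the early-stop matches wild type, the protein probably isn't responsible.

If the effect survives, make a stable inducible line, express near endogenous levels and see whether knockdown has the opposite effect. That line is also the cleanest way to repeat the RNA-seq. I'd tell your boss that a couple of weeks of controls should show whether this deserves a project.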